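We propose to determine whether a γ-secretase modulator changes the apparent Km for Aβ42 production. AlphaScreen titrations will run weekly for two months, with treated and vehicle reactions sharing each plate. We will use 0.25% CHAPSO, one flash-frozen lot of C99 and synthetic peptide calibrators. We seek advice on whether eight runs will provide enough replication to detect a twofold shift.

Plate variation, the customary objection, is handled by pairing the treatments. My concern is that the replicates draw on one ageing supply. Slow changes accumulate in held material, so successive runs may not test the same thing. Even a normally stable trifluoromethyl group can occasionally become a carboxylic acid over weeks of crystallisation, with nothing in the crystals' appearance to betray it.

For C99 the suspected change is aggregation. After freezing, and especially beyond a week at −80°C, low-substrate signals can scatter, lag or step although saturating activity remains high. Most of your runs would be exposed to a Km error of unknown size and direction, which could hide or imitate the shift. More replicates cannot remove bias.

Please budget for one purification per run, with reactions started directly afterwards. The calibrators will not detect this problem, so specify serial dilutions of real low-substrate reactions from both arms, read against C99-matched standards. Count a run only if its dilution-corrected values agree within replicate error, and set the number of runs from the variation among the first few that pass.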